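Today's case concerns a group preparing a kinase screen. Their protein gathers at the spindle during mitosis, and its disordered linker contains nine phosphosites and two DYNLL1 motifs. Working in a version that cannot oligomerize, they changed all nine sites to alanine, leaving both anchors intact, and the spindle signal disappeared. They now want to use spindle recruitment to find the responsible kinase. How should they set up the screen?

A result like this comes from two simultaneous changes, because each alanine removes both a possible phosphate and the original side chain. DYNLL1 grips about eight residues, and even a serine five places ahead of its anchor can contribute. Weaken both motifs slightly, take away oligomerization, and recruitment can collapse with no kinase involved.

So, before screening, mark each anchor, at least five residues upstream, and a short margin downstream. Count doubtful positions as inside. Rebuild the mutant with alanines only outside those footprints. Then change the inside sites in separate constructs, individually and together. In the oligomerization-defective background, compare binding and recruitment with the parent and an anchor-disabled control, taking partial binding losses seriously.

These boundaries rest on limited evidence, so check them. Measure binding before and during mitosis, and compare unphosphorylated normal and mutant fragments. A difference between those fragments cannot come from missing phosphate.

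If the rebuilt mutant binds normally but loses recruitment, you have grounds for the screen. If binding and recruitment fall together, you need more evidence first.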